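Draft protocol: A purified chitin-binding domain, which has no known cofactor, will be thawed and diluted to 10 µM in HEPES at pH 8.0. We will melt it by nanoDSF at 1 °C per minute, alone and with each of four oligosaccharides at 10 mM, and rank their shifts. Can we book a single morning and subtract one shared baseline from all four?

Comments: The subtraction takes for granted that the baseline protein is bare and that each stock adds only what its label says. Trace substances can follow a protein through purification or arrive with a concentrated additive, and those that bind its folded form raise the melting point. Metal on this domain could lift the shared baseline. Metal at only 0.1 mol% in one sugar would equal the protein concentration and might promote that sugar in the ranking.

Stray zinc may inflate Tm even outside metalloproteins, so allow preparation time and twice the capillaries before booking.

1. Set aside untreated portions of every stock.
2. Wash Chelex in assay buffer until the pH stops drifting.
3. Mix protein, buffer and each sugar separately with about 50 mg/mL of resin for an hour.
4. Remove the resin, move to metal-free tubes, and recheck pH and protein concentration.
5. Melt the treated and untreated sets in triplicate, following up any clear drop with 1 mM EDTA and a metal add-back.
6. Rank the sugars by subtracting the treated baseline from each treated mixture.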